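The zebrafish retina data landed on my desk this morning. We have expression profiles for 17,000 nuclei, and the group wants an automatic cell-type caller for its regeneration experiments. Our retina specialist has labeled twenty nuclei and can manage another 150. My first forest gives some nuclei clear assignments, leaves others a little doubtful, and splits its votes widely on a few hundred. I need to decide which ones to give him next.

The widely split votes could mean doublets, which makes the mildly doubtful nuclei look safer. But sampling around the 75th uncertainty percentile is likely to lose even to random picking once the data are clean. I'll therefore filter doublets separately, then rank nuclei by the entropy of their class probabilities, −Σ p log₂ p. He gets the top ten, I retrain, and we repeat, discarding any evident artifacts by eye. I can check the gain for nuclei against random picks on an annotated retina dataset.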